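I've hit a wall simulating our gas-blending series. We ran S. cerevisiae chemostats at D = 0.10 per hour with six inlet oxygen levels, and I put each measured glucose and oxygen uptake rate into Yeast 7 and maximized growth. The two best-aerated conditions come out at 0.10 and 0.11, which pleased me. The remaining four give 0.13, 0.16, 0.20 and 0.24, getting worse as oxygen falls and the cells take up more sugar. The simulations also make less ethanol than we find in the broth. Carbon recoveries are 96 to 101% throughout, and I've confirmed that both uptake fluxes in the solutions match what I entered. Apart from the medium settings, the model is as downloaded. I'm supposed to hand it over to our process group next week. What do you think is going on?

My best bet is a loop through Yeast 7's mitochondrial aspartate transport reaction, r_1117, which inflates growth at high glucose-to-oxygen ratios, probably by supplying ATP without respiration. The reaction is assigned to Agc1, but doesn't match its known glutamate transport or aspartate-glutamate exchange. All six cultures grew at 0.10 per hour, so the extra sugar is compensating for lost respiration. With artificially cheap ATP, the model turns that sugar into biomass instead of ethanol. Your carbon recoveries argue against bad data.

Set `model.reactions.get_by_id("r_1117").bounds = (0, 0)` and rerun all six with both uptakes still constrained. The four high predictions should fall and their ethanol rise, while the other two barely change.

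If an excess remains, remove forced fluxes, close all uptakes and maximize ATP hydrolysis, which should give zero. Then allow one unit of glucose without oxygen, which should give about two ATP and two ethanol. This second test catches shortcuts that need substrate. Use parsimonious FBA on any failed test and your lowest-oxygen condition to trace fluxes far above glucose uptake, looking first at mitochondrial ATP synthase and proton-coupled transporters. Correct faulty directions or stoichiometry, or block unsupported reactions, one at a time and repeat.

Also inspect the lowest-oxygen solution for unintended nutrient uptake or products you never find in the broth. Only then check the growth-associated and maintenance ATP costs. Missing maintenance, typically around 0.7 mmol/g/h, explains only about 0.01 per hour, so don't tune it to hide the gap.

Before handover, save and document the block, and confirm that all six conditions predict about 0.10 and the measured ethanol without constraining either. If time runs short, run the same tests on current yeast-GEM, using its anaerobic settings where appropriate, or release yours as validated only for the two best-aerated conditions.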